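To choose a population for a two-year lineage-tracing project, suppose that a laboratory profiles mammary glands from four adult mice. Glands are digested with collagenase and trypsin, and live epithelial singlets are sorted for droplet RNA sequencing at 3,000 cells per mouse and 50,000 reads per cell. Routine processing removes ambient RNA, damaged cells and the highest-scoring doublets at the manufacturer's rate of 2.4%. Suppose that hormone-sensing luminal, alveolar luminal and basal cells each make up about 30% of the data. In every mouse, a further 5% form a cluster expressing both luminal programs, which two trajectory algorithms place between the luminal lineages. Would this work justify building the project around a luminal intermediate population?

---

Five per cent of 3,000 is about 150 profiles per mouse, so the cluster is unlikely to be sampling noise. Ambient RNA is also a weak explanation, since it has been corrected for and would tend to contaminate droplets broadly without creating one distinct group.

Two cells sharing a droplet would give us both programs. With random pairing, the fraction containing one cell of each luminal type is 2.4% times two times 0.3 times 0.3, or about 0.4%. That is less than a tenth of what we see. Chance would also generate similar numbers of each basal and luminal pairing, so it cannot readily explain this cluster.

However, the manufacturer's rate describes well-separated cells arriving independently, whereas ours began as an epithelium. Hormone-sensing and alveolar cells are neighbours in the luminal layer, joined by tight junctions and desmosomes, and some pairs can survive collagenase and trypsin. Singlet gating reduces these, but compact pairs can pass. They then enter droplets together however lightly we load the instrument. Removing a fixed 2.4% discards only about 72 profiles per mouse, regardless of how many doublets exist, so attached pairs could remain in quantity.

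Would the other evidence distinguish them from intermediates? All four mice share the same anatomy and digestion, so the artefact would recur. A summed profile also lies between its two components in expression space, so both algorithms would place it just where we would expect a true transitional cell.

This work does not yet justify the project. An intermediate may exist, but there is a substantial risk that these are undissociated luminal pairs. Before committing two years, we should probe intact gland sections for several transcripts from each program, with membrane and nuclear stains to define cell boundaries. We should proceed only if individual cells carry both programs at something approaching the predicted frequency.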